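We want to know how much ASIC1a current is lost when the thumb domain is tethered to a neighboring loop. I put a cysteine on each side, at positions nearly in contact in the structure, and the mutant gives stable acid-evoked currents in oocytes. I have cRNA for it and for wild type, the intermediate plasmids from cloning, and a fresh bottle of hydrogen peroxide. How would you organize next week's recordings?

Make cRNA for both single mutants too, and get some copper sulfate. Peroxide can strongly inhibit a channel through a lone engineered cysteine, possibly by oxidizing it beyond what DTT can rescue. Wild type lacks that cysteine, so using it as your only reference would credit this damage to the tether. Brief, dilute copper can make the link without that loss.

Put all four constructs through these steps, using identical acid pulses.

1. Apply 10 mM DTT alone for two to five minutes. A response unique to the double mutant suggests existing bonds, which you should reduce, then wash, before trying oxidants.
2. Perfuse fresh oocytes with 1 µM copper sulfate for about 40 seconds. Do wild type first, because some channels are inhibited by copper itself.
3. Wash, measure, and apply 10 mM DTT for one minute. A link should affect only the double mutant, outlast the wash and reverse with DTT.
4. Give other oocytes 0.045% peroxide for three minutes, a one-minute wash, and two minutes of DTT. If a single mutant loses more than wild type and stays down, you have a side reaction.
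5. Use the reagent that moves the controls least for your estimate. Peroxide is fine if both singles track wild type.

Let R be blocker-sensitive current after treatment divided by that before. With independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and inhibition from linking is 1 − R_double / R_expected. Linking and side oxidation compete for the same thiol, so this is approximate. Check any large correction against the other reagent.

Report a change in whole-cell current, since you do not know the fractions linked. Copper might catalyze a disulfide or bridge the thiols itself, and DTT would undo either. The copper recipe and the size of the peroxide bias rest on one ENaC pair, so let your controls establish both at this site.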